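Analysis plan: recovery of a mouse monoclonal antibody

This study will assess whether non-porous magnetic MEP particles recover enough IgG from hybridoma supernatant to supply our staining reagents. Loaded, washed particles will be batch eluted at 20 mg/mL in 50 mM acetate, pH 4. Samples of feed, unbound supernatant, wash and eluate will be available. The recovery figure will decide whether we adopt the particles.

Recovery will be estimated at two acetate strengths, because the planned eluent alone could lead us to reject usable particles. In slurries this concentrated, 50 mM can leave more than four-fifths of rabbit serum antibody bound, while 0.5 M releases most of it, less pure. Reports from different labs are mixed and the benefit is unproven for monoclonals, so our own comparison will govern the choice.

Equal aliquots from one loading will be shaken for ten minutes at 20 mg/mL in either 50 mM or 0.5 M acetate, both at pH 4. Mouse IgG will be measured by ELISA so that albumin is not counted as product. Bound IgG will be the mass in the feed minus that in the unbound supernatant and wash. Release will be eluted mass divided by bound mass, reported alongside purity and eluate pH.

We will retain 50 mM if it meets our needs. Otherwise, we will first try two successive 0.5 M elutions. Should both strengths fail, we will dilute and thoroughly resuspend the particles before judging their suitability.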